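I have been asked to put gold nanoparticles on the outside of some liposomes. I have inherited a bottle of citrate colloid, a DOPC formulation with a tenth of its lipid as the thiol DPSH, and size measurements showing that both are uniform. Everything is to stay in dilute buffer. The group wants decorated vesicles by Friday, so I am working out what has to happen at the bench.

I cannot count on sulfur binding gold unless they touch. DPSH's phosphate makes my membrane negative, the citrate particles are negative too, and little salt is present to screen them. Simply combining the stocks would leave mostly free gold.

I will check zeta potential first. If it is negative, I will prepare DOPC, cationic DOTAP and DPSH at 65:25:10 by mass. If the recipe must stay, I will instead acidify only the liposomes until they read positive, stir them with gold for two hours, and dialyze away the acid.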